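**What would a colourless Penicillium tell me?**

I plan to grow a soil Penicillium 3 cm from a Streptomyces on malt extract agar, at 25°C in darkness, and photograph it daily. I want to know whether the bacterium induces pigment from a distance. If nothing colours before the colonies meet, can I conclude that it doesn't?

**Best answer**

Your plate multiplies the recipients of a limited supply, and whatever one consumer takes is unavailable to another. Chemists meet this when a base captures the reactive intermediate meant for their amine, lowering the yield.

Here, abundant hyphae may divide the signal too finely, giving a false negative. That's only a suspicion for Penicillium, but induced colour in Aspergillus nidulans is barely visible even on minimal medium.

Keep the fungus sparse. Pour salts agar without added carbon or nitrogen, cut two 15 mm wells, and fill each with medium for one organism. Check that your fungus alone spreads from its plug without colouring. Then run the pair beside your malt plates, looking for pigment in the thin growth facing the bacterium.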